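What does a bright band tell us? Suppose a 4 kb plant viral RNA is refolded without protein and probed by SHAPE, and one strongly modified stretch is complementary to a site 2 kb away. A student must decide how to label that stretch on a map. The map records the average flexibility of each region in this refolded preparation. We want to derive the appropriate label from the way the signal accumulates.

Most people would subtract background, normalize and label the stretch flexible, and here that is correct. Each conformation contributes according to its abundance. If a fraction f is paired, reactivity is approximately f × r(paired) + (1 − f) × r(open). A small f leaves the signal near the open value, which is partly why searches for functional long-range pairings in refolded plant viral RNA miss some. This map, however, asks for the average itself, whatever any rare pairing does. Plot the normalized reactivities and label the stretch flexible.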